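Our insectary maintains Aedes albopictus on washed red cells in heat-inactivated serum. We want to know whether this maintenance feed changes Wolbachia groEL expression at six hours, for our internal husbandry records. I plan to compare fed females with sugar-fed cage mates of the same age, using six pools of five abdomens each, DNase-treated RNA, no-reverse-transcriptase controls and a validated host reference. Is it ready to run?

Best answer: Most people would ask about bacterial DNA masquerading as transcripts, but your DNase step and controls cover that.

The design also resembles a more serious mistake, in which heated material is taken to represent fresh. Heat removes delicate activities, so responses that need them go missing. In this mosquito, on limited evidence, heated plasma changes host gene expression and fails to produce the six-hour Wolbachia rise that unheated plasma does.

For that to mislead you, though, your conclusion would have to be about natural blood. Yours is about the maintenance feed, and you're testing exactly that feed. If it leaves groEL unchanged, that is a correct answer for your records, and an unheated group is unnecessary.

Go ahead with your two groups. Prepare the meal as the insectary always does, normalise groEL to your reference, and report the difference with its confidence interval as the effect of red cells in heat-inactivated serum.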